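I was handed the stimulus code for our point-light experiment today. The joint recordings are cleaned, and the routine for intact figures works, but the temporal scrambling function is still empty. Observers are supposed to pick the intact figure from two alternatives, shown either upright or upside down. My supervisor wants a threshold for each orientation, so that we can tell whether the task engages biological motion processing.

My instinct is to slide whole arms and legs out of step, since that feels configural. But those figures would probably still look like people, and inversion would hurt target and foil similarly. I would get roughly equal thresholds and might wrongly dismiss the task. I need to break the timing inside each limb.

I'll drop the head and keep three random limbs in every figure. The foil gets its own segment, with S around 1.5 seconds. At strength k, I draw three offsets from −kS/2 to +kS/2 and deal that same trio to each limb's three joints, reshuffling for every limb. Each limb is then disrupted, while their mean offsets agree.

I'll staircase k separately by orientation, flipping both alternatives together. The 75 percent threshold should roughly double with inversion.

My first idea becomes the control, with one of those offsets per limb, the same duration and an expected ratio near one. This contrast is untested for single figures, walking and continuously visible dots, so I'll pilot both versions on our display.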